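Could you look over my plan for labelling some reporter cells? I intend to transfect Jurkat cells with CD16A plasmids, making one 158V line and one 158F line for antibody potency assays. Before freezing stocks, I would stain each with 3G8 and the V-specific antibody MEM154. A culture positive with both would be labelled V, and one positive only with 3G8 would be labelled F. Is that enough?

Sequence each line's CD16A cDNA across position 158, and use 3G8, which detects both variants, to confirm surface receptor. MEM154 distinguishes genotypes on fresh primary NK cells, but it stains plasmid-transfected NK-92 cells weakly even when they express V, probably because they carry less receptor. Whether it works in Jurkat cells is an open question, so your rule could mislabel a V culture as F. Unless sequence-verified V and F Jurkat lines separate reproducibly at your expression level, disregard weak MEM154 staining and label the stocks from their sequences.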